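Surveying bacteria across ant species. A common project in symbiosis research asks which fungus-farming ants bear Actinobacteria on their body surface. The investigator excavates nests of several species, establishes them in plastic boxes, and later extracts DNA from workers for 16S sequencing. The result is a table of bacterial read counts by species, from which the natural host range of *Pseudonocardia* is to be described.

Such a table can overstate host range. Within months to a year or so, boxed colonies may acquire cuticular bacteria absent from their wild counterparts, *Pseudonocardia* among them, probably because their glands also nourish newcomers. The stability of native strains in *Acromyrmex* cannot be extended to other genera. Grinding whole workers adds a second error, since some lineages house almost indistinguishable *Pseudonocardia* internally.

A sound survey therefore begins at the excavation. Preserve newly emerged workers and foragers immediately, from several colonies per species. Sequence propleural plates apart from guts, without culturing, alongside blanks and known field carriers.

A species counts as a cuticular host when its field plates are consistently positive. Adequately sampled negative plates count as absence, whatever captive workers show. Captive or whole-body evidence alone leaves the state unknown.

If all n independent colonies are negative and detection is reliable, the 95% upper bound on prevalence is 1 − 0.05^(1/n), or about 45% for five colonies. Acquisition rates are poorly known, but resampling the same colonies after rearing tests for acquisition directly.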